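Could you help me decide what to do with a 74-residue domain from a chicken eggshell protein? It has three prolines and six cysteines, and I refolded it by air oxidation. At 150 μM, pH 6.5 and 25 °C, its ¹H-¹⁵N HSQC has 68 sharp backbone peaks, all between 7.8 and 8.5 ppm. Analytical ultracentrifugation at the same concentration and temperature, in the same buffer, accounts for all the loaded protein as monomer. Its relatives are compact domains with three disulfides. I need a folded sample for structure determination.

Check the disulfides first, because your protein is very likely unfolded and air oxidation can leave cysteines unpaired or wrongly paired. Measure free thiols with Ellman's reagent, then compare reduced and unreduced material by reverse-phase HPLC. Several oxidized species that merge on reduction suggest scrambling. Map the linkages by mass spectrometry of a nonreduced digest.

A clustered spectrum can mislead when folded molecules aggregate and their core signals broaden away. Your ultracentrifugation found only monomer under the NMR conditions, however, and you see 68 of the 70 expected peaks. There is no reason to spend time on dilution or a CHAPS titration.

If pairing is faulty, reduce and denature the protein, then refold it in a redox buffer. A reasonable starting point is 1 mM reduced and 0.2 mM oxidized glutathione near pH 8. If pairing looks right, check whether the relatives need calcium or another cofactor, and whether your construct cuts off conserved residues. Judge each new preparation by whether its HSQC gains well-dispersed peaks.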